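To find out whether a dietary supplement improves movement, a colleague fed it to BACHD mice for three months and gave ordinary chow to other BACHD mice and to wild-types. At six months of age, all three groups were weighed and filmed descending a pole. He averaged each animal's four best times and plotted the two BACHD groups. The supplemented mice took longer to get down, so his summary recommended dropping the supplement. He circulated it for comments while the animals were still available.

Put the wild-types on the plot, and define benefit as movement toward their values. Untreated BACHD mice tend to descend faster than normal between 2 and 12 months, even though they do badly on the rotarod. Young N171-82Q mice can do likewise, whereas other models and ages are slower. A helpful supplement could thus lengthen these times. So could sedation, which is why the clock alone cannot decide the matter.

Confirm the direction in your own untreated groups, because it has not been consistent across laboratories. Then return to the films and score the delay before starting, the turn and the total time, noting all slides and falls. Keeping the four best times may reward sliding, so add a comparison restricted to controlled descents and list the exclusions for each group. Check the influence of weight by repeating the comparison with mutants within two standard deviations of the wild-type mean. Use two-sided tests throughout.

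While you still have the animals, measure rotarod performance, beam slips, climbing frequency and grip strength per gram of body weight. Slower descent with fewer slides and a better rotarod score would support a benefit. Slower descent with unchanged errors and less climbing would suggest that the mice are merely less active.

For a follow-up, name one of those clearer measures as the primary endpoint in advance. For 80% power at a two-sided alpha of 0.05, allow about n = 16σ²/(fΔ)² mice per group, where σ is the pilot standard deviation, Δ is the gap between genotypes and f is the fraction you hope to rescue. Closing half of a gap of two standard deviations requires about 16 per group. Make the estimates for each sex, since pooling can inflate the variance.

The recommendation to drop the supplement should wait for the reanalysis.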